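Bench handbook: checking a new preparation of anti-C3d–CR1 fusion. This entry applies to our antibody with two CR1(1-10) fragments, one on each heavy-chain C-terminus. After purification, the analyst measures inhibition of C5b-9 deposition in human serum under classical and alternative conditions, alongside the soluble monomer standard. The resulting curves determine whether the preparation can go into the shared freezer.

1. Divide monomer IC50 by fusion IC50 for each pathway, using intact-protein molarity. Match plate and serum dilution so the curves are comparable.
2. Expect about 6 to 12 for alternative and two for classical. Counting domains misses the alternative pathway's extra gain, probably from bivalent C3b binding.
3. Accept 4 to 15 and 1 to 3, respectively. These are provisional judgments, so replace them as verified preparations accumulate.
4. Investigate clipping whenever the alternative ratio is 1 to 3, because classical potency can pass despite lost bivalency.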